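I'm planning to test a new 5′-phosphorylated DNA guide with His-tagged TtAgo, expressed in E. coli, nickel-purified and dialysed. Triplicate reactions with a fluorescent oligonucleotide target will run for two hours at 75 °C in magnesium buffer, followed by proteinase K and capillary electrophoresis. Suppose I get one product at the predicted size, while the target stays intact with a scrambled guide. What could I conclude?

You could conclude that your new guide directs TtAgo to cleave this target at the expected site, opposite the bond between guide nucleotides 10 and 11, under these conditions.

Nickel purification can carry over E. coli nucleases, but they would not explain this pattern. Most are rapidly inactivated at 75 °C, and any survivor would tend to give a ladder or general loss of target. It would also be present in the scrambled-guide reaction, where the target stays intact. A single product is what you expect from one cut in an end-labelled oligonucleotide, and its predicted size and dependence on guide sequence together show that the guide works.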